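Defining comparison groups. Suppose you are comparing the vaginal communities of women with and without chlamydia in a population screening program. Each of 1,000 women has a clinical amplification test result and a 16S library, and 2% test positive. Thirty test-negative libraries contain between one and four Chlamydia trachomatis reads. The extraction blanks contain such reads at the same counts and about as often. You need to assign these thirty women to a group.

Keep them as controls. Chlamydial reads in test-negative women can mostly be missed infections when prevalence is high and the reads exceed background, and they then call for qPCR on separate specimens. Here, however, the blanks carry the same signal, although they contain no patient material. Prevalence points the same way: at 2%, a test with 95% sensitivity leaves only about one infected woman per thousand negatives, far short of thirty. Treat the reads as contamination, apply your usual background filter, and run the comparison with the clinical labels.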